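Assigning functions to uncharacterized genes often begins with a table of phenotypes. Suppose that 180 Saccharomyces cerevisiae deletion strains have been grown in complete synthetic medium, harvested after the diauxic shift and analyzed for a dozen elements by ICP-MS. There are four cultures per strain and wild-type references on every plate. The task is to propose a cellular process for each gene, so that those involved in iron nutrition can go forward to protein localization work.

The assignments depend on reading molybdenum correctly. In nutrient-sufficient yeast, defective high-affinity iron uptake can raise Mo without significantly changing Fe, Cu, Co, Mn or Zn. Annotating each gene by the element that moved would misfile such mutants under molybdate transport.

Normalize for biomass and plate, then calculate Z = (strain value − reference median) / robust standard deviation. Keep strains with Mo above about 3.5. Also keep those with Fe or Cu below −3.5, since uptake mutants lose these metals under some conditions.

Provisionally label high Mo as possible iron deficiency, even when iron is normal. This includes poor copper supply, because iron uptake requires copper. The main alternative is mitochondrial dysfunction, especially with low K and Mn. Low Mg, P and Co suggest a vacuolar ATPase defect.

Before assigning a function, test growth under iron chelation, iron-regulon induction, rescue by iron or copper, and respiration on glycerol. The Mo-only pattern rests on one screen in synthetic medium, so verify it locally with fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type.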